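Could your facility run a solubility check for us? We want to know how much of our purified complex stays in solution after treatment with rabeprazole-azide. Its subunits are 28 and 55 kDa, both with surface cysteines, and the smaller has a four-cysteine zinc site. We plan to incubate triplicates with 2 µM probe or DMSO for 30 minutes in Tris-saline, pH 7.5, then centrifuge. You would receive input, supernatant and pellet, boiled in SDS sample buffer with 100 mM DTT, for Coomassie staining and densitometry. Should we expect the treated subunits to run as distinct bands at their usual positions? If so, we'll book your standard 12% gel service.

The cysteines in this complex are not all equivalent. Rabeprazole is best known as an acid-activated drug, so pH 7.5 might suggest little reaction with the surface thiols. The zinc site is different, because zinc can act as a Lewis acid and could promote activation right beside its own cysteine ligands. I should therefore allow that the 28 kDa subunit may be preferentially modified, lose zinc and perhaps aggregate, with or without its partner.

But the protein at centrifugation is not in the same chemical state as the protein entering the gel. Activated rabeprazole attaches to cysteine through a disulfide. Boiling in SDS with 100 mM DTT should cleave that bond, along with any disulfides formed between subunits, and the reductant exceeds the probe by tens of thousands of times. Unfolding also exposes the zinc site, so I do not expect a protected population to persist there. Even a surviving adduct would add only around 0.4 kDa, far too little to confuse bands at 28 and 55 kDa.

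Does stripping off the probe erase the result? It would if detection depended on clicking a label to the azide, which DTT may also reduce. Here, though, the soluble and insoluble material have already been separated before sample buffer is added, and Coomassie detects the protein itself. Whatever precipitated stays in the pellet sample after its adduct is removed. The azide gives me no reason to expect permanent crosslinks either, since there is no irradiation step.

Pellets can be harder to dissolve than soluble protein, but aggregates formed during a mild 30-minute incubation should yield to hot reducing SDS. The input lanes already allow any substantial shortfall in supernatant plus pellet to be seen. The two subunits may bind different amounts of stain, which cancels when each is compared with its own input, and the DMSO samples account for precipitation caused by solvent or handling.

Yes, I expect two distinct bands at their usual positions, with any solubility loss appearing as intensity moving from supernatant to pellet. Go ahead and book the standard 12% gel service.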